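Small-angle X-ray scattering is meant to measure repeating structures, such as collagen and the filament lattice of muscle. After embedding in Technovit 9100, however, the lattice is shrunken and collagen's signal can be missing, for reasons still unexplained. Formalin alone is the better choice for measuring collagen's repeat. A preparation must therefore be chosen for the particular structure being measured.

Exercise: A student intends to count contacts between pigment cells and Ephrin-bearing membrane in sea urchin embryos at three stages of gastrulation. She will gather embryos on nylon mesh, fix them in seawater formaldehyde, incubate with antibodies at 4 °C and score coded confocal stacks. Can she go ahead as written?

Solution: Her count assumes that whatever touches in life still touches after preservation, yet processing can delete one feature and leave its surroundings looking normal. Her fixative stands where the resin did, and the feature at risk is the cytonemes, fine basal extensions holding most Ephrin signal. Like methanol and ordinary buffered formaldehyde, it loses them while the ectoderm stains well. She would miss contacts made up to 15 µm from the epithelium.

Plain formaldehyde serves for collagen, but here the buffer matters too. She should draw off the seawater and fix for 20 minutes in at least 20 volumes of PEM fixative, which preserves cytonemes. She can begin with 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, checking on spare embryos that phalloidin reveals long projections and that her pigment cell stain still works.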